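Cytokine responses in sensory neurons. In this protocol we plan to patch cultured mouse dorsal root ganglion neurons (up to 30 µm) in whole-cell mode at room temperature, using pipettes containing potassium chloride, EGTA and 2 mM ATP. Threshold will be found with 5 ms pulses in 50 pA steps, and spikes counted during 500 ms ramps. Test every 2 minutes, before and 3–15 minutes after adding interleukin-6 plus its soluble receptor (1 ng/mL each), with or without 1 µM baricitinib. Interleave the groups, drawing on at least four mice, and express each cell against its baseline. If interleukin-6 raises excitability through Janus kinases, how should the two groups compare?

My first question is what separates a cell's later readings from its baseline, apart from the cytokine. It has been dialysed for longer and stimulated more often, and both can shift resting potential and channel availability. Dividing by baseline removes differences between cells, but it does not remove that drift.

Between groups, however, I do expect drift to cancel, because the pipette solution, timing and stimulation are the same and the recordings are interleaved. Brief tests two minutes apart allow ample recovery from most inactivation, and fifteen minutes at room temperature is an ordinary recording length. Washout could fail to cancel if it disabled the pathway itself, shrinking only the cytokine response. But Janus kinases are bound to membrane receptors and the pipette supplies ATP, so I would expect at most some attenuation over this period.

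The other difference is baricitinib itself, with its solvent. If it lowered excitability independently, it could imitate blockade. At 1 µM it should strongly inhibit JAK1 and JAK2, and I have no particular reason to expect channel block large enough to offset a real sensitisation. I would match the solvent and apply the inhibitor beforehand, so that it is already acting when the cytokine arrives and any direct effect is included in the baseline.

If the hypothesis is right, I expect cells given interleukin-6 and its soluble receptor to fire more spikes per ramp within the 3–15 minute window, and probably to need less current to reach threshold, while the baricitinib group stays near baseline or changes much less. Ramp counts may show this more clearly, since 50 pA steps can miss small threshold shifts. The difference between groups is the evidence for Janus kinase involvement, although a few vehicle-only recordings would be needed to say exactly how much of either group's change from baseline is drift.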